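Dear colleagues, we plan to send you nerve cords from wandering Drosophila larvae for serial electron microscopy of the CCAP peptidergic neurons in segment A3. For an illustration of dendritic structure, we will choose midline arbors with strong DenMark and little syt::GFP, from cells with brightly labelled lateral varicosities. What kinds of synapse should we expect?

Your selection uses one label to cover different kinds of release site. Anything that recognises a particular feature can pass over variants lacking it. An enzyme used to detect galactose, for example, works on ordinary sugar chains but misses galactose in an unusual cap on zebrafish egg chains.

Your varicosities show that the label works where peptide is plentiful. Peptide-poor synapses could escape it, making the midline seem exclusively receptive.

So expect outputs as well as inputs, in unknown proportions. In these cells syt::GFP probably travels mainly with dense-core vesicles, and dim midline arbors do make clear-vesicle synapses. Before sending samples, compare nsyb::GFP with CCAP staining and flag regions that have the reporter without peptide. We will examine those with immunogold, requiring clustered clear vesicles or a dense bar opposite a postsynaptic thickening, since typical T-bars can be rare.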